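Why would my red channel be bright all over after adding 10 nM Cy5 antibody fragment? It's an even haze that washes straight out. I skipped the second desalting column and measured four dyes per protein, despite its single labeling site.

Your haze is almost certainly leftover free Cy5. Four dyes per protein with one labeling site suggests that at least three quarters of the dye is unattached, so 10 nM fragment brings along 30 nM or more of free dye. Diffusing molecules blur into an even glow and wash straight out.

1. Run the second desalting column, using a fresh, equilibrated 7 kDa cutoff spin column and staying within its recommended sample volume.
2. Remeasure the absorbance, using 250,000 per molar per centimeter for Cy5 at 650 nm and subtracting about 5% of that reading from A280. Aim for one dye per protein or slightly less.
3. If the ratio stays high, run SDS-PAGE and scan for Cy5 before staining. Signal at the dye front calls for more cleanup, ideally by size exclusion chromatography. Signal only in the fragment band suggests overlabeling or an underestimated protein concentration. Check the concentration, then relabel with less dye if needed, at pH 7 for a maleimide.

Even clean fragment gives some background at 10 nM. If you're looking for single molecules in TIRF, start around 1 nM and check that the beam is beyond the critical angle. If the fragment stays bound long enough, you can simply wash before imaging.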